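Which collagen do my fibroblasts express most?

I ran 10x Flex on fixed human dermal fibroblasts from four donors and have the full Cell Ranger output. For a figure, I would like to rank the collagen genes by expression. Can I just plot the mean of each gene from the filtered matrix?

Best answer: Look at the individual probes first. Flex sums about three probe pairs per gene, and they can differ more than a hundredfold. A collagen with one working probe could read threefold below an equally abundant one with three.

In the raw probe-by-barcode matrix, keep real cells and calculate each probe's mean, including zeros. Consider dropping probes below 20% of their gene's best (perhaps a third will go), averaging the rest per cell, and then normalizing. This is not proven to be more accurate, so compare the ranking with your original.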